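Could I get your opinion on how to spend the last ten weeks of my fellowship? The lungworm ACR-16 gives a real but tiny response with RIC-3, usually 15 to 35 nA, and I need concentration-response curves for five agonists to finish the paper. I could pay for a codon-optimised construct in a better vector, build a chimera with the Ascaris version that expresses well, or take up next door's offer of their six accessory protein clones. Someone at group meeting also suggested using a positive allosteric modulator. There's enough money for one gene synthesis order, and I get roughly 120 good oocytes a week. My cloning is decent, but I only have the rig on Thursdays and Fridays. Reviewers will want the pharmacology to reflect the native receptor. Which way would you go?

I'd order the codon-optimised construct today and try next door's clones while it's being made. Both leave the receptor's protein sequence intact, and you only need about 100 to 200 nA for comfortable curves. Have it delivered in an oocyte vector with Xenopus globin UTRs, a good Kozak sequence and a poly(A) tail, and confirm the turnaround before paying.

I'd skip the chimera, because even with a lungworm binding domain, altered gating can change potency and efficacy. A modulator has the same problem, and those that work on alpha7 don't reliably potentiate ACR-16.

Use the first three weeks for the helpers. Your 120 oocytes cover seven groups of 17: receptor plus RIC-3, and that baseline with each clone added singly, even supposed partners such as NRA-2 and NRA-4. Helpers that work individually can shrink the current when pooled, perhaps by disturbing assembly or competing for translation, so a failed mix of all six wouldn't rule any out. Start with 20 ng of receptor and 5 ng of each helper. Inject on Monday, or the previous Friday if the cells last, and test six to eight per group with 1 mM ACh. Repeat the winners in a second batch and vary the RIC-3 dose, since too much suppresses expression. Then try the winners in pairs, keeping a pair only if it beats the best single addition.

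In weeks four and five, try the new construct with the best mix, then fix the conditions. Collect curves in weeks six to nine and keep week ten spare. Aim for at least six cells per agonist from two or three frogs, normalised to bracketing maximal ACh responses. Fast perfusion into a small chamber is worth arranging now, because desensitisation may be costing you much of the peak.

If nothing has helped by week five, record from your best 30 nA cells, with a quiet baseline and averaged repeats. That can give defensible curves for full agonists, with weak partial agonists reported as a percentage of the ACh response. If you do adopt new helpers, include an ACh curve with RIC-3 alone, so reviewers can see whether they shifted the EC50.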